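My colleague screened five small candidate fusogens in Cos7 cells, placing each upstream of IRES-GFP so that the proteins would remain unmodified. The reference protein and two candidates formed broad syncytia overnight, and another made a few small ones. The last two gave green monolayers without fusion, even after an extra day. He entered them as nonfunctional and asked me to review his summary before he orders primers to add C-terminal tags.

Green, unfused monolayers arise when the transcript is present but fusion activity stays below detection. That can mean an inactive protein, or a weak one hampered by the downstream cassette. Reduced upstream expression is one suggested cause, although the evidence is sparse. Neither extra incubation nor a vigorous reference protein separates these possibilities.

I would therefore accept his three positives and suspend both negative entries. The primers he needs are for cloning the untagged ORFs by themselves. Tags can destabilize or misdirect small proteins and would only add uncertainty now.

He should run the plain and reporter plasmids together, include empty vector and the reference, and monitor transfection with GFP in other wells. Staining nuclei and F-actin at 18 and 48 hours will show whether format matters. Ranking would require all five in the plain backbone.

Repeatable fusion after cassette removal earns the label fusogenic with construct-dependent detection. Continued failure means no fusion was detectable under these conditions, and makes expression and trafficking worth investigating.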